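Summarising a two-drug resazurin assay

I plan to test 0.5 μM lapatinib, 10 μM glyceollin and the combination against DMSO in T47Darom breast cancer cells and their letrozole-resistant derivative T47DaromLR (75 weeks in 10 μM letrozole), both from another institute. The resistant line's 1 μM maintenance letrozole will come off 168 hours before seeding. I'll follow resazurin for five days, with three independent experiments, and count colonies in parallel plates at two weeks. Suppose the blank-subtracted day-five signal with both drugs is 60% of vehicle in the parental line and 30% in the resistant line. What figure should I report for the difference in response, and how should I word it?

Each line is normalised to its own vehicle, so the combination reduces the signal by 40% in the parental line and 70% in the resistant line. The difference is 30 percentage points. You could also say that the remaining relative signal is half as large, but "twice as sensitive" would imply a potency comparison that one dose pair cannot give.

Could leftover letrozole be acting as a third drug in the resistant line alone? It would have to persist at an active level and alter the response to the combination. Letrozole is a reversible inhibitor, and a week without it, with ordinary medium changes followed by washing and reseeding, should dilute the original 1 μM by several orders of magnitude. These cells already grow in that full concentration, and their vehicle wells share the same history. Carryover is therefore not a credible explanation for a gap this large.

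Calculate the difference within each of the three independent experiments, then give the mean and its 95% confidence interval, using experiments as the replicates. Describe the outcome as day-five resazurin signal, which reflects cell number and metabolic activity over that period. Present the single-drug results alongside it and the two-week colony counts as a separate endpoint.

The figure to report is **30 percentage points**, and I would word it this way:

"After five days, 0.5 μM lapatinib plus 10 μM glyceollin reduced resazurin signal to 60% of vehicle in T47Darom cells and 30% of vehicle in T47DaromLR cells. Inhibition was therefore 30 percentage points greater in the letrozole-resistant line (70% versus 40%; 95% CI for the difference, [lower] to [upper]; three independent experiments)."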